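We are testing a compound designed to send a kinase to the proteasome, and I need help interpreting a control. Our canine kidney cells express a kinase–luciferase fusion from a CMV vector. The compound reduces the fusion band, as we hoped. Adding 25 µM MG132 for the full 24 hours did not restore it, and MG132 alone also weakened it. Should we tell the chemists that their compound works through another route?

Do not tell them yet. Despite the CMV promoter, lengthy high-dose MG132 can lower transgene mRNA and reduce protein severalfold, masking a rescue. Evidence for this is limited, so measure the fusion transcript in every condition by RT-qPCR, using DNase, controls without reverse transcriptase, and stable reference genes. If mRNA and protein both fall, your control is inconclusive. Repeat with 1–10 µM for 2–8 hours, choosing a condition that accumulates polyubiquitin while preserving transcript and viability. Then use a short chase to test whether MG132 and epoxomicin each slow the compound-induced loss.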